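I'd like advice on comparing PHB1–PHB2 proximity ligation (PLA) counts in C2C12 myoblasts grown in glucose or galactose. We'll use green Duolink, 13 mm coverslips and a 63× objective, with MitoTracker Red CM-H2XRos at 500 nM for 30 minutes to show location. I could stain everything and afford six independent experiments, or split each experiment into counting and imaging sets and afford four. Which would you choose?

Look first at what your counted cells would go through. In the six-experiment design, they all carry a reagent needed only for the pictures. If an accessory reagent shifts a measurement, it does so in every repeat, so replication just makes you more confident of the shifted value.

For you, that reagent is MitoTracker, and the risk is an undercount. Its uptake depends on membrane potential, which may differ between your media, so the error needn't cancel. You could report a metabolic effect on the prohibitins that really belongs to the stain, or miss a true one.

I'd take the four split experiments. Loading that dye before fixation can reduce the number of PLA spots you detect. There isn't much evidence on it, and no known cause or correction. For each medium, leave the counting coverslips and negative controls unstained, load their partners alive, and take them all through fixation and PLA together. Get spots per nucleus from whole-cell projections of the unstained set. Use the stained set for single-plane overlays and mitochondrial volume, switching to immunofluorescence for content if potential differs. Should galactose change that content, report mean dye-free counts per unit of content as well.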